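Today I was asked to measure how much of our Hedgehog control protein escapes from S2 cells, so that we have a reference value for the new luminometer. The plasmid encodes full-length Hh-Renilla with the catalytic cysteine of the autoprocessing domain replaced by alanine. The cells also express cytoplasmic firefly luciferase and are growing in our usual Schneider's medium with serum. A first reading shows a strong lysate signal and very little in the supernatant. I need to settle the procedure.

With wild-type Hedgehog, that reading would make me question the medium. Fly cells depend on outside sterol, and overexpression can demand more cholesterol for self-cleavage than serum provides. I would then supplement before and during induction.

This protein lacks the catalytic cysteine, however, so it cannot cleave however much cholesterol is present. It should remain largely inside the cells as precursor. Low release is the expected behaviour, and I will keep our usual medium.

I will induce replicate wells together and collect them after the same interval, with untransfected wells as blanks. I will spin the supernatants carefully, since a few stray cells could outweigh such a small signal, and lyse the cells separately. After subtracting blanks and allowing for volumes, I will calculate R = medium activity/lysate activity. Firefly activity in the supernatant will help me judge how much comes from broken cells.

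I will record R and its spread as the reference for the uncleavable control. If the supernatant is indistinguishable from the blanks, I will record an upper limit.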